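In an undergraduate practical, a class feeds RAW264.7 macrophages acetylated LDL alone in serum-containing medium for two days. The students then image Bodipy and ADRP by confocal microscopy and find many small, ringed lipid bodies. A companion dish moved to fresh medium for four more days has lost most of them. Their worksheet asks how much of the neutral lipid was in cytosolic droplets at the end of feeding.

**1. When can an ADRP ring give the wrong compartment?**

It can mislead when lysosomal processing is impaired, as after loading with cholesteryl hemisuccinate-enriched LDL. Rings may then surround lipid held in endolysosomes. Laboratories have not all found the same thing, so people using such particles should check their own ringed structures for LAMP-2.

**2. Does that concern apply to this class?**

No. The cells received acetylated LDL alone, the standard way to produce true droplets in this system. Its esters are hydrolyzed in lysosomes, and the released cholesterol is re-esterified for cytosolic storage. The loss of the bodies in fresh medium agrees with this, because trapped lipid would have persisted. The students can read ADRP as a droplet marker without further staining.

**3. How should they complete the worksheet?**

They should segment the Bodipy signal in each cell, add up the volumes of the ADRP-ringed bodies, and divide by the total Bodipy volume. They can report that value as the cytosolic droplet fraction, along with its spread among cells.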